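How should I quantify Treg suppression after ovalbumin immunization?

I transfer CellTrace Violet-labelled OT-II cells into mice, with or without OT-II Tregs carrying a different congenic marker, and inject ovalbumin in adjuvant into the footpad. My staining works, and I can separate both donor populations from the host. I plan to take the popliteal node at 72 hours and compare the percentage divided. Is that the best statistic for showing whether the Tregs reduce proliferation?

Best answer: Change the sampling first. Divided responders leave control nodes, while antigen-specific Tregs appear to hold them back. Tregs may also start dividing about a day after responders. At 72 hours, you could therefore find more responders and more dye dilution with Tregs that really do suppress.

1. Run a responder-only pilot to locate early division, arrival in the spleen and the fall in node counts.
2. Harvest both groups on consecutive days spanning those events. Start from days 3, 4 and 5, with at least three to five mice per group per day.
3. Take the popliteal node, spleen, a non-draining node and, if feasible, the footpad. Obtain absolute responder counts, gating out the Tregs.
4. Compare dye profiles by organ and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i. It cannot correct for departed cells. Skip it if divided or undivided cells are too scarce to fit. Resolution ends by about nine divisions, so late profiles may understate suppression.
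5. Stain for Annexin V and viability to check for death. In a Th1 response, add CXCR3, because poor homing also lowers tissue counts.

Above all, read the organs together. Extra divided cells in the node with fewer in spleen and footpad suggest retention. Node counts that climb with Tregs while falling in controls suggest delayed exit. Less dilution, lower counts across sites and unchanged apoptosis support reduced proliferation.

Retention is an inference from one infection model, and timing and effect size may differ with adjuvant. To check, give additional groups, with and without Tregs, the egress blocker FTY720 daily from just before immunization. Confirm that their spleens contain almost no divided responders. This paired comparison is untested, but a proliferation deficit that survives it would be hard to blame on egress.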